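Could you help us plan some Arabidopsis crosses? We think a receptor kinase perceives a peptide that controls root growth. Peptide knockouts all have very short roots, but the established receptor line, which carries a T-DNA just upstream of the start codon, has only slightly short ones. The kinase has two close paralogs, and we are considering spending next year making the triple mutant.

Make and score a verified protein null of this kinase before crossing in either paralog. An upstream insertion spares the coding sequence, so leftover receptor could be sustaining root growth. Delete the coding region, then blot seedling roots from the deletion, the insertion line and wild type. Grow all three beside the peptide knockout, comparing how many roots are short and by how much, and confirm with a second deletion. If the nulls match, the gap needs no paralog to explain it. If the deletion remains milder, build your combinations from it.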